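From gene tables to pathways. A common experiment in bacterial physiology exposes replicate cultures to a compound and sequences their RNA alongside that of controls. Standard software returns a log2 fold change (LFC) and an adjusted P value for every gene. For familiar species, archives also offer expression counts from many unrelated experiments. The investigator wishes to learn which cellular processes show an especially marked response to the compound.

The customary approach ranks genes by LFC, which wrongly treats a given change as equally remarkable in every gene. Genes differ in transcriptional plasticity (TP), their variability across conditions. Flexible genes fill the ends of the ranking, while constrained pathways go unnoticed. Wald statistics account for replicate noise but do not model this range.

The remedy depends above all on a diverse compendium from the same species, preferably several hundred samples. Exclude genes shorter than 150 bp, apply trimmed mean of M-values normalization, and compute reads per kilobase per million (RPKM). Remove genes silent in more than 1% of samples or in the lowest 1% for Shannon diversity, then samples with more than 5% of genes silent. Using log2(RPKM + 1), fit the genes' standard deviations against their means by LOESS (span 0.7, degree 1). A gene's TP equals its residual plus the average fitted value.

Next, remove TP's contribution from the experiment. Among genes with a TP estimate and adjusted P < 0.05, fit log10|LFC| against log10(TP), with one LOESS curve for increases and another for decreases (span 0.5, degree 1). Given residual e and the curve's mean fitted value m, calculate

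score = sign(LFC) × (10^e + 10^m).

Genes now stand out by exceeding others of similar plasticity. Run preranked enrichment on the descending scores and again on the same genes' LFC. At adjusted P < 0.1, classify pathways as gained, lost, or consistent. Gains should lean toward low TP and losses toward high TP.

The Spearman correlation of TP with magnitude should fall from positive to about zero, and a lingering trend calls for another span. Pathway-level validation remains narrow, so also report Wald rankings and confirm discoveries experimentally. Omit the adjustment when no diverse compendium exists, significant genes are too few, LFC is unrelated to TP, or absolute change is the question.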